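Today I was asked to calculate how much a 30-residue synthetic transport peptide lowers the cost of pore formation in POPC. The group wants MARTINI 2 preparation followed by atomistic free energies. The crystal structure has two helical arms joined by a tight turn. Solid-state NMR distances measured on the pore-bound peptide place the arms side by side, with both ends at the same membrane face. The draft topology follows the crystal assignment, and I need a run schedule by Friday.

My first question is whether that turn belongs in the pore. A copied turn is a problem when experiments indicate spanning helices, because it can trap artificial U shapes that persist through backmapping and raise the free energy. In that case I would make every residue helical. These NMR distances, however, show a sharply bent peptide within the pore itself. The draft describes the right state, so I will keep it.

1. I will define ξ as the smoothed fraction of slices in a transmembrane cylinder holding water or phosphates. Slices will be 0.2 nm thick in MARTINI and 0.1 nm atomistically, with their number set so each flat, bare membrane gives about 0.2.
2. With peptides adsorbed on one leaflet, I will pull to 0.7 over 50 ns at 30,000 kJ/mol and wait 5 µs for them to enter. If none lines the defect, I will restart with the target raised by 0.025.
3. I will move to 1 in increments of roughly 0.1, spending 500 ns at each.
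4. I will take windows every 0.05 through 0.7 and every 0.025 thereafter, equilibrating each for 500 ns before backmapping.
5. Atomistic windows will run for about 50 ns, at 5,000 kJ/mol through 0.7 and 10,000 above it. I will remove the first 10 ns and combine the rest by weighted histogram analysis.
6. I will carry out the whole procedure for three replicas and a bare membrane.

Before and after backmapping, I will count bent and spanning peptides, expecting bent ones here. Tilts should settle, and the profile should flatten where lining starts. A stable curve alone cannot establish equilibrium. Labs have had uneven results with this kind of preparation, so I will check that it suits our peptide by comparing simulated distances between the arms with the NMR values.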